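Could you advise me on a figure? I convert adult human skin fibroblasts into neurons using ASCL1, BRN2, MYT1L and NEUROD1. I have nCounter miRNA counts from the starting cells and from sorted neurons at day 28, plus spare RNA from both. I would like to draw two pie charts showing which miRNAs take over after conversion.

Your largest slice could be missing. Though evidence is thin, the human v1 panel can overlook miR-124 even where it dominates, so check whichever version you used. Assay miR-124 and other expected neuronal miRNAs by qPCR, alongside two anchor miRNAs that both platforms quantify well. For anything abundant but missed, multiply each anchor's normalized count by 2^(anchor Cq − target Cq) and average the answers within each sample. Enter that value and redraw every slice using the new total. Identify the added slice as an approximate, qPCR-derived value.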